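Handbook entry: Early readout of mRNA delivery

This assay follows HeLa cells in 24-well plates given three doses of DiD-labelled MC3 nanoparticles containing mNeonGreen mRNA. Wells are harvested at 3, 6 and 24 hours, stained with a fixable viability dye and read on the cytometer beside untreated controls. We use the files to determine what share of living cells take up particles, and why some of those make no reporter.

1. Compare treated and control singlets on scatter, and give any low-forward-scatter cluster its own gate. Particles can damage cells within hours, leaving uptake almost intact but expression minimal.
2. Add propidium iodide (5 µg/mL) and titrated Annexin V to unfixed cells in calcium-containing binding buffer. Leave for 15–30 minutes in darkness at room temperature, dilute with buffer and run unwashed. This pair detects virtually the whole cluster, while eFluor 450 may detect only half. Where channels overlap, use sister wells with non-fluorescent particles and cargo.
3. Require both normal scatter and negative staining for a live call. Evidence for the shortfall covers only one dye, dilution and cell line, so test ours on particle-treated cells. Heat-killed cells cannot validate it.
4. Always back-gate DiD-positive, reporter-negative events before interpreting them. Those in the shifted, stained cluster are damaged. Only healthy ones are candidates for slow expression or failed escape.
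5. Record each cluster's count, frequency, uptake and expression at every dose and harvest. Otherwise toxicity is hidden and cell loss resembles catching up.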